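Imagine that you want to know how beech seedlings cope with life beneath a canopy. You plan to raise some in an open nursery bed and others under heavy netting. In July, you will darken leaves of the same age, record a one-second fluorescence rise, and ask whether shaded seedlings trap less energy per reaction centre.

What catches a specialist's eye is that your groups grow in different light while your answer is expressed per reaction centre. The usual calculation treats photosystem II units as isolated. Yet in the orchid Phalaenopsis 'Edessa', low light raises estimated excitation sharing, and allowing for it can turn an apparent fall in trapping into a rise. We can't yet say that beech outdoors does likewise, but your own curves let you check.

Read off fluorescence at 50, 100 and 300 microseconds, FJ at two milliseconds, and the maximum, Fm. The early rise is W = (F100 − F50)/(FJ − F50). Isolated units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). Now take VJ = (FJ − F50)/(Fm − F50), and you have the curvature, C = (WE − W)/[VJ × W × (1 − WE)].

Multiply each leaf's fluxes by its own 1 + C and repeat your statistics. These new numbers aren't necessarily better, since leaf optics could alter curvature too. So conclude that shade lowers trapping only if both versions say so. If they disagree, give both and say that the answer depends on the model.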